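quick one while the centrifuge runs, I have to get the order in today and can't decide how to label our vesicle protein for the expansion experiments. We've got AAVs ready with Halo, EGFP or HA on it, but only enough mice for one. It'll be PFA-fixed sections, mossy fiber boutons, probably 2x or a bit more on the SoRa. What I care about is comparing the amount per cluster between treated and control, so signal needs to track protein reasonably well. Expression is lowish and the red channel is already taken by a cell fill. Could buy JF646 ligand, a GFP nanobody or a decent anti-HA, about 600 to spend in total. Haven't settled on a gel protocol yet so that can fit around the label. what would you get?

I'd use Halo and buy JF646 ligand. One dye per protein tracks amount well, though it's dimmer than antibodies and fixation can reduce labeling.

At 2x, skip proteinase K and SDS/heat, which can release labeled protein. Anchor labeled 40 to 50 µm sections in 0.033 mg/ml acryloyl-X for 1 hour. Soak for 30 minutes on ice in PBS with 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis, 2 mg/ml each APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize for 1 hour at 37 °C, then give three 1-hour washes in pure water. Results vary between labs, and unsoftened tissue can crack in other gels, so check one section for damage, expansion and signal first.

If expression is barely detectable, choose HA for amplification, accepting uneven access in dense clusters. Use C29F4 or 3F10 (1:500, two days at 4 °C, permeabilized), then Alexa Fluor 488 secondary overnight, roughly within budget. Avoid Alexa Fluor 647, which polymerization largely destroys. The GFP nanobody penetrates well but amplifies little.

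Titrate the label on a spare section and check that staining is even through its depth. Then process treated and control together, and compare background-subtracted integrated intensity per cluster at matched depths, with mouse as your n.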